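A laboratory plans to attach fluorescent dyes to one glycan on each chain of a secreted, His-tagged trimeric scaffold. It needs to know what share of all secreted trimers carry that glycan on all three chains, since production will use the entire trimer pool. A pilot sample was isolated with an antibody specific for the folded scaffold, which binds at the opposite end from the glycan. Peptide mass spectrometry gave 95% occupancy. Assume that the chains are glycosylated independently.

**1. Is the answer 0.95³, or about 86%?**

That estimate applies only to antibody-bound trimers. An antibody that requires a particular fold may leave poorly glycosylated molecules behind, overstating occupancy by about 20 percentage points or more. Binding at the opposite end offers no protection, because whole molecules are being selected.

**2. How much could this change the plan?**

Cubing magnifies the error. If occupancy in the whole pool were 75%, only about 42% of trimers would have all three attachment points, half the expected share. This is only an illustration, since the evidence is too sparse to supply a correction factor.

**3. Which measurement belongs in the formula?**

Use material captured through the His tag, with trimer separated from monomers and dimers by size exclusion and checked on a native gel. Calculate p as glycosylated signal divided by total glycosylated and unglycosylated signal, then take p³. Do this for at least two productions, analyzing an antibody-purified portion of each alongside to see whether the route matters more than the batch.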